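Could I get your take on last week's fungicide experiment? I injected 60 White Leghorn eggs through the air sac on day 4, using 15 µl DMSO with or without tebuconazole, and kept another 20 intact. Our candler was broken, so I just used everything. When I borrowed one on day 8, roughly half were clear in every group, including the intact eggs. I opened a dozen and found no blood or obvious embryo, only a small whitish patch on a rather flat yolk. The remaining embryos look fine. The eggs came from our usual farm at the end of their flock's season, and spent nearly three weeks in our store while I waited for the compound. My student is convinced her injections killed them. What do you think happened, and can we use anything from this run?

Your student's injections are very unlikely to be responsible. The intact eggs failed just as often, and an embryo killed on day 4 would have left blood and visible membranes. These eggs either never started or stopped very early.

My best bet is the three weeks of storage, compounded by an old flock, whose eggs are less fertile and keep poorly. The flat yolks fit ageing. A small solid white spot suggests infertility and a ring suggests a fertile blastoderm, but that distinction is unreliable after eight days of incubation. To separate the two, ask for the farm's fertility figures and open ten fresh, unincubated eggs from that flock.

You can use the run as a pilot. Open the remaining clears, exclude those with no development, and report survival among embryos that developed, counting any with blood rings as deaths. The survivors are useful for dissection practice and preliminary endpoints, but small groups and storage stress mean that I would repeat it before concluding anything about tebuconazole.

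Next time, order eggs once the compound has arrived, ideally from a flock aged about 30 to 50 weeks. Store them at 15 to 18°C, set within a week and allow 20% spare. Candle before dosing and randomise only live embryos. A bright LED torch in a dark room works well on white eggs.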